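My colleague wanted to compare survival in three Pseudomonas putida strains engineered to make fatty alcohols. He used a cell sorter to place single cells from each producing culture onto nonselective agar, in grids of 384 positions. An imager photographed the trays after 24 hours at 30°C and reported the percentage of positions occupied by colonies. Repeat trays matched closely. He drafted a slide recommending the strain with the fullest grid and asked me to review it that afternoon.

An empty position can hold a cell that will form a colony several days from now. After stress from product formation, colonies may keep emerging for around five days, and similar strains need not share a timetable. Occupancy at 24 hours thus equals final occupancy times the proportion that has emerged so far. Precise sorting and matching trays do nothing to separate those two factors. The sparsest grid could end up much the fullest, or it could remain sparse.

I advised him to hold the slide and complete the measurement as follows.

1. Use trays from independent cultures of each strain. Include an inactive-enzyme control sorted with the same settings, plus unused trays to expose contamination.
2. Save the 24-hour image as the first observation, then store the trays at room temperature in a container that keeps the agar moist.
3. Photograph them daily, planning on five days at minimum, and log when each position first shows growth. If early colonies threaten to cover their neighbors, sort again with wider spacing.
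4. Continue until all three strains have had two days in a row with no newly filled positions. The ranking depends chiefly on this step.
5. Divide the final number of occupied positions by the number of cells deposited. This gives the culturable fraction directly. A control well below one suggests trouble with sorting or culture conditions.
6. Present that fraction and the days needed to reach it in separate columns. Also calculate first-day occupancy over final occupancy, and accept first-day comparisons only if this ratio is alike across strains.

I added that the expected duration has little evidence behind it and may not carry over to Pseudomonas. His image series will establish the right endpoint, which he should determine afresh for other constructs or harvest times.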